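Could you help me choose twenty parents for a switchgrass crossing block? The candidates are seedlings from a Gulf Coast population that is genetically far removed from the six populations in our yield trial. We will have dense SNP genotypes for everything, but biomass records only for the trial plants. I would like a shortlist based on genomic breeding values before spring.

Records like yours come from sampling distinct populations, which makes ancestry correction tempting. For ranking within an unsampled population, however, a fixed population factor typically costs about 0.05 in prediction-phenotype correlation, and fixed principal components occasionally cost 0.4. Random cross-validation conceals both losses.

Fit genomic BLUP with only an intercept fixed, including the seedlings in the relationship matrix. Labs report differing results, so withhold each trial population in turn and compare all three models within it. Unless correction wins consistently, cross the intercept-only model's top twenty.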